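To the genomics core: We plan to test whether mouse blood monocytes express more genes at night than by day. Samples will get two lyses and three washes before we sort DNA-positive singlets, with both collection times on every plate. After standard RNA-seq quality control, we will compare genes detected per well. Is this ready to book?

Plate effects are the usual worry, but your mixed layout covers them. I am less sure that each event is one cell, because things that go unresolved get reported as one. Clustering of neural responses has a similar logical weakness: it can undercount the variables encoded, probably in part because related ones merge.

Your gate confirms a nucleus, so a monocyte with a red cell alongside can pass. Globin would consume reads and distort gene detection, and unequal carryover could look like a daily rhythm.

Please amend the analysis first. Evidence is limited, but even after your cleanup some 40% of passing wells can contain globin, sometimes a great deal, in tiers suggesting co-sorted red cells. Score every well as mean log(counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Cut at the histogram's valleys, add tier as a covariate, and check that any night effect persists in globin-free wells.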